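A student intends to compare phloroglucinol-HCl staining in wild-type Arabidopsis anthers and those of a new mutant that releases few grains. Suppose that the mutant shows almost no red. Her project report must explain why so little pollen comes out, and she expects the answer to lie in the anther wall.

Anthers can barely stain yet open normally, as in cand1-3, where abortion explains the scarce pollen.

**What would her pale stain show?** It would suggest altered lignin content or composition, since the dye mainly detects coniferaldehyde residues.

**What should she examine?** She needs toluidine blue sections at stages 11 to 13 and Alexander-stained intact anthers, from at least three plants per genotype.

**How should she decide?** Judging opening at stage 13, she should report abortion for open anthers with green, collapsed grains, failed dehiscence for closed anthers with purple grains, and both for closed anthers with collapsed grains.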